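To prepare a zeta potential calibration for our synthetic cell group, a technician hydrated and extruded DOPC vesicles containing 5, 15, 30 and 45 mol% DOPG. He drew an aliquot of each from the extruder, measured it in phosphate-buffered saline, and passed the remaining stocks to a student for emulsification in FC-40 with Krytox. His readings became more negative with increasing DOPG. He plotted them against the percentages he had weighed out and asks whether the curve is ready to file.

File the curve with the weighed percentages on its horizontal axis. Those values are a sound description of the vesicles he measured.

Weighed percentages become misleading once vesicles have fused within fluorinated-oil droplets and been released. That passage favors DOPG over DOPC by roughly threefold, leaving a more negative membrane than the recipe implies. Had he measured released material, each point would have needed its own composition analysis.

His aliquots were drawn at the extruder, before any stock reached the oil. Neither hydrating the film nor extruding it appreciably alters this lipid ratio, and what the student later did with the remainder cannot affect his readings. Applying a retention factor would put errors into a correct axis.

He can finish in the ordinary way by recording the buffer, pH, temperature and vesicle size, showing the scatter of repeat readings, and drawing a smooth curve without forcing it to be straight. Anyone using the calibration should measure under the same conditions and stay within the range of his standards.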